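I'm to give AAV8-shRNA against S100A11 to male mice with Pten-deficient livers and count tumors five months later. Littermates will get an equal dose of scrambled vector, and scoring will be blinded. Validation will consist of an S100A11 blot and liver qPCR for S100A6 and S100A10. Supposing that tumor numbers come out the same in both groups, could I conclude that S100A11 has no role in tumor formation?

The obvious worry is that the vector itself affects tumors, but the littermates get the same dose, which covers that.

I'm less comfortable that we remove one protein for months and vouch for its relatives by their transcripts alone. Protein abundance also depends on translation and turnover, so a relative can dwindle while its message holds steady. The outcome then reflects two losses, and gets credited to one.

Here the relative to watch is S100A10, whose silencing increases tumor numbers in fatty liver. If losing S100A11 pushes the count down while losing S100A10 pushes it up, I could see no difference and dismiss a useful target. That masking is still a hypothesis, but our design couldn't exclude it.

Sustained S100A11 knockdown can partly deplete S100A10 protein in these livers without qPCR showing it. The mechanism is unknown, the evidence comes from one model, and labs' results on S100A10 are mixed, so I need to look in our own mice. I'll measure both genes by RT-qPCR and both proteins with paralog-specific antibodies, in the same livers, using seven or eight mice per group at one month and repeating at the endpoint. I'll score tumor volume separately, since it can shrink while number stays put.

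If S100A10 falls, I'll add an S100A10-only knockdown with matched depletion, and test attribution by restoring S100A10 during S100A11 knockdown. Until it is shown to be preserved or restored, I could write only that the treatment left tumor number unchanged, and that S100A10 loss might have offset a reduction.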